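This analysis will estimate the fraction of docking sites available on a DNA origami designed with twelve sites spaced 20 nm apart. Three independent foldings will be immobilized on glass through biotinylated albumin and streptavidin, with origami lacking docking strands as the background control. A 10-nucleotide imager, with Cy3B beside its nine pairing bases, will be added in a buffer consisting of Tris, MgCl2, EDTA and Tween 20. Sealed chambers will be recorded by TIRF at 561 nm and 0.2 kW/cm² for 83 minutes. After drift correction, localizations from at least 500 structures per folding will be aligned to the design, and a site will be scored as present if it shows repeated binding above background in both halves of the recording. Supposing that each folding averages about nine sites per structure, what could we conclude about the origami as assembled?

Nine of twelve suggests 75% availability, but that compares an intact design with structures illuminated for 83 minutes. Excited Cy3B generates reactive oxygen species right beside the docking strand, and this buffer contains no oxygen scavenger or triplet quencher. Sealing does not remove dissolved oxygen. Imagers are replaced, whereas each docking strand accumulates damage over successive visits.

Requiring binding in both halves means that a site inactivated during roughly the first 40 minutes is scored as never present. Losing only about 18% of sites would turn eleven into nine, which is quite plausible at this intensity and duration. The error does not cancel, because the background control has no docking strands to lose, and all three foldings suffer the same exposure.

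The result therefore shows that about 75% of sites remained detectable into the second half. That is a lower bound on availability as assembled, and probably an underestimate, so the missing quarter cannot be assigned to folding defects. Site counts should be compared across successive time windows and with a previously unilluminated field at the end. A better estimate requires repeating the measurement with an oxygen scavenger and Trolox, ideally at lower power, and confirming that counts stay stable.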